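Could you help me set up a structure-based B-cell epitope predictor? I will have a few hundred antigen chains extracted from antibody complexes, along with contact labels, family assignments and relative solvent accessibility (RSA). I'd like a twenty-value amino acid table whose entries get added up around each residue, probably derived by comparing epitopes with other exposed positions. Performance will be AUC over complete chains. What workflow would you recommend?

My main recommendation is to widen your comparison to every non-epitope residue. An exposed-only table lowers AUC over complete chains. On propensities alone, the penalty is slight with a 1% RSA threshold, a few hundredths with 5%, and approaching a tenth with 10%. Modelling exposure separately doesn't entirely cancel it.

Work in this order:

1. Make folds that keep homologues together. Learn the table and all parameters from the training portion only.
2. Tally amino acids in epitopes, and then in everything else, including the core.
3. Convert both tallies to frequencies and take the log of epitope over background.
4. For each residue, add the values of residues within roughly 22 Å, measured between Cα atoms. Let the weight drop from 1 at the middle to 0.2 at the limit. Don't smooth along the sequence.
5. Subtract a count of neighbours in the half-sphere on the side chain's side, optimising its radius and weight. Expect around 0.01 more AUC.
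6. When feasible, score biological assemblies and take other known epitopes out of your evaluation negatives. The combined gain is modest.

The unfiltered table probably wins by helping to separate surface from core, which your metric credits. It is also estimated from more residues, and that might explain the share that exposure can't replace.

If you still favour filtering, run the unfiltered table against a 10% RSA table and about twenty random thinnings matched to its epitope and background counts. Use the same test families throughout, with and without refitted exposure. Filtering that loses to almost every thinning can't be blamed solely on sample size. Similar losses call for keeping buried residues and retesting on more data. Switch only if filtering reliably beats the unfiltered table across families.

Some glycoproteins can score below chance even without filtering, and the benefit isn't established for unbound structures, assemblies, nonlinear models, surface-only AUC or top-ranked precision. For the chains and metric you describe, go with the unfiltered table.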